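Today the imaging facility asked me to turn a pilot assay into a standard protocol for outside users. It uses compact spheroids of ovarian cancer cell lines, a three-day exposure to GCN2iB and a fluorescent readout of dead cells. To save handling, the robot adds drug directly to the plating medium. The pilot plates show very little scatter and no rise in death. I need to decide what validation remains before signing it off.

I should repeat the pilot with and without Y-27632 before approving anything. We plate with it, and the robot never removes it. In colon spheres it can wipe out the core death from GCN2 inhibition, so our tidy plates could be consistently wrong. With little evidence, uneven results between labs, and a different tissue and inhibitor here, I have to check directly.

After three days of aggregation, I'll wash and set up vehicle and GCN2iB in each medium. Unsupplemented controls must stay as healthy, large and tight as supplemented ones. At 72 hours, my script will report integrated density − (area × mean background) for core and rim. If drug raises death over its paired vehicle only without Y-27632, washing becomes mandatory.

I don't need a starvation medium for this, because packed cells deplete their own centre. I do need TP53 genotypes and a responsive wild-type control, since many ovarian lines are mutant and killing seems to require functional p53.

Our drug activity check will be suppression of starvation-induced ATF4. I'll label glutamine restriction exploratory, as inhibition kills in some hands and protects in others.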